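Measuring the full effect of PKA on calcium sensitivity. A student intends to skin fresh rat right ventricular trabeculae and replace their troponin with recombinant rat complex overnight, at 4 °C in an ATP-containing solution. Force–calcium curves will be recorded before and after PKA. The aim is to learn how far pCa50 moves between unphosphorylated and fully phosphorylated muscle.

Most people would take the exchanged muscle as the zero point. However, exchange only halves troponin I phosphorylation, leaving roughly 0.9 mol Pi/mol, so the comparison starts partway along the range. Check with a Phos-tag Western after exchange and after a mock experiment. Unless both show little phosphate, apply lambda phosphatase just before recording, at 3,000 units/mL for one hour at room temperature, in rigor buffer with 1 mM MnCl₂ replacing EGTA. Wash into relaxing solution, and measure each trabecula's PKA shift from its own treated curve.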